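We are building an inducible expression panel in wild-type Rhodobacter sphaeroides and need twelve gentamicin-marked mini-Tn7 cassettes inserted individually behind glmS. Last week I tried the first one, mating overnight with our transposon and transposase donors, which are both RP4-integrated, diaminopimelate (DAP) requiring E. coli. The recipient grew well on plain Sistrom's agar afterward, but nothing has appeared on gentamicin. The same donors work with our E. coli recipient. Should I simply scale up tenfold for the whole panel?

Scaling up may only give you more bare agar. This host can yield nothing from a triparental mating with perfectly good donors, so change the delivery.

Repeat it now with pEVS104, carried by a DAP auxotroph, as a fourth partner. This extra helper recovers integrants even when both donors encode transfer functions. Start from washed cells at OD600 3, using recipient, transposase donor, transposon donor and helper at 1,000, 200, 400 and 400 µL. Pellet, mate on DAP agar at 30°C, and plate the entire spot across gentamicin plates lacking DAP.

For twelve cassettes, it is also worth making one recipient that already produces transposase, which should lift recovery considerably. Introduce constitutive tnsABCD on a spectinomycin-marked pBBR1 plasmid, grow the strain with 25 µg/mL spectinomycin, wash, and mate in each cassette. A day without selection cures around a third of cells, so patch twenty colonies per construct and check the cured clones by junction PCR.

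These fixes rest on few experiments, so measure the yield with one cassette before committing all twelve.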